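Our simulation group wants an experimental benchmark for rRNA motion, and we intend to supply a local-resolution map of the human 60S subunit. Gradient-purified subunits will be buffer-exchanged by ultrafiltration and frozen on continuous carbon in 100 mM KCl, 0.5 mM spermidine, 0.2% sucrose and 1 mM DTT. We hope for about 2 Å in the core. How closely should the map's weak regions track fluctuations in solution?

You would be reading disorder as a natural property after almost entirely removing one of the specimen's earlier companions in solution. Whenever that companion helps a structure withstand handling, the final measurement combines native motion with injury. An average cannot readily tell them apart, since both blur it.

For free 60S, sucrose appears to be such a stabiliser, possibly acting at the air–water interface or on the ultrafiltration membrane. With none, subunits can aggregate and denature. At your 0.2%, the core can reach 2 Å while peripheral rRNA loses order, carbon notwithstanding. Expect the map to exaggerate motion at the outside. Your colleagues might then loosen a perfectly reasonable model to reproduce an artefact.

Build the benchmark from subunits that have kept their sucrose. Bring the gradient pool to about 12% with one sixfold dilution, and hold it there while concentrating to 2 µM. A tenfold dilution immediately before plunging gives about 1.2%. Some real mobility will remain, notably in the L1 stalk and expansion segments. Because 1.2% is only a starting point, also prepare a somewhat higher concentration, and compare maps with equal particle counts at around 6 Å. Flag any region that strengthens with sucrose as sensitive to preparation, and withhold it from the benchmark.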